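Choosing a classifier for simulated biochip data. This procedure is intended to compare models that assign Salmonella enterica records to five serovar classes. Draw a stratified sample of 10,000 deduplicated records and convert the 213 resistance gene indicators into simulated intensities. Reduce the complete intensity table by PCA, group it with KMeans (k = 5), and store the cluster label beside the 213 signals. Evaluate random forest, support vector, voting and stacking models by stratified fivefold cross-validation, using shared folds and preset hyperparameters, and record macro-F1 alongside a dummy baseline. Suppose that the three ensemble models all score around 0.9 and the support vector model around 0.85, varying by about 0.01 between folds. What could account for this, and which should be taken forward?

The straightforward reading is that serovars carry distinctive combinations of resistance genes, which the ensembles capture somewhat better than the support vector model at its preset settings. Fitting PCA and KMeans to the complete table does let validation records influence one feature. However, neither step sees serovar labels, and clusters fitted to 8,000 records should be much like those fitted to 10,000. The cluster label also merely summarises signals that every model already receives. Any inflation should be far too small to explain scores of 0.9 or a gap of 0.05. The ranking stands. Take the random forest forward, since it matches voting and stacking with less complexity and computation.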